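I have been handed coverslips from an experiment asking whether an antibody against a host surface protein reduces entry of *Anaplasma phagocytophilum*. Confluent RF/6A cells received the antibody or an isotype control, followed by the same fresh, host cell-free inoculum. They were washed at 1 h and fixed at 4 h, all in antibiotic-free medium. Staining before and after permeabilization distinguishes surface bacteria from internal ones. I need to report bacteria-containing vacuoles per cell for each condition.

Before counting, I should check that one vacuole still represents one entry event. That stops being true once the bacteria begin leaving by exocytosis, at about 18 h in RF/6A cells. Primary vacuoles then empty and small secondary ones appear nearby, so a count at 26 h can be several times too low. For such a late endpoint, I would want 105 µM chloramphenicol present from 16 h to block release.

These coverslips were fixed at 4 h. Release was still about fourteen hours away, so no vacuole had discharged progeny and every internal bacterium came from the inoculum. An ordinary count is right, and nothing needs repeating with a drug.

I will have the labels masked and choose fields using the host nuclei. In each field, I will count vacuoles containing internal bacteria, exclude bacteria with the surface stain, and divide by the number of cells. Then I will average within each independent infection and report the antibody value relative to its matched isotype control.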